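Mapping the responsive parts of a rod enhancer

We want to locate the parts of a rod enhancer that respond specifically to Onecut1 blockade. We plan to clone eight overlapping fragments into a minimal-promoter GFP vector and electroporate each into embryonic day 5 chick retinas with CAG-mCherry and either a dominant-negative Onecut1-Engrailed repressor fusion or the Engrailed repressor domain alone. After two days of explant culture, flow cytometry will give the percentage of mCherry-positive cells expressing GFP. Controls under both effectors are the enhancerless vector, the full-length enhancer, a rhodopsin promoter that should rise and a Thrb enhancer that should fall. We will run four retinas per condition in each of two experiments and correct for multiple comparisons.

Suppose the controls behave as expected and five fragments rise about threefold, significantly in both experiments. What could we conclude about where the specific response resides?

A threefold rise in the percentage of GFP-positive cells can mean that a fragment senses Onecut1 blockade, that more cells have entered a state in which it was already active, or that weak expression has been nudged over the flow gate. Your controls separate these only partly.

The Engrailed-only comparison accounts for the repressor domain, and gating on mCherry largely handles electroporation efficiency. Replication makes chance an unlikely explanation. The falling Thrb enhancer shows that the fusion works and argues against a large increase in all reporters, although direct repression could hide a modest one. A flat enhancerless vector is also less reassuring than it looks, because expression far below the gate can triple without producing any more positive cells.

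The two days of culture matter most. At embryonic day 5, that is long enough for progenitors to divide and for Onecut1 blockade to divert cells from cone toward rod programs, as your rhodopsin and Thrb controls would suggest. Any fragment active in those rod-like cells could then rise without containing a distinct response element. Longer culture would probably add more of this indirect effect.

The readout also stops tracking strength once most of the competent cells are positive. A strong fragment may barely change its percentage while becoming much brighter, whereas a weak one near the gate may triple. The three nonresponders are therefore not cleared, since they could be near that ceiling or simply unable to drive expression alone. Five similar rises could reflect a shared sequence, several separate elements or one common change in the cells. Overlap would favor the first only if all five actually share a stretch that the others lack.

I would conclude, with good confidence, that each of the five fragments is sufficient to give more GFP-positive cells under blockade, but that the specific response has not yet been located. Before assigning it to any region, compare them with unrelated enhancers of similar baseline activity, including a rod-active one, using GFP intensity as well as percentage. If a fragment stands out, mutate its candidate sequence in the full-length enhancer and look for loss of induction with baseline activity preserved.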